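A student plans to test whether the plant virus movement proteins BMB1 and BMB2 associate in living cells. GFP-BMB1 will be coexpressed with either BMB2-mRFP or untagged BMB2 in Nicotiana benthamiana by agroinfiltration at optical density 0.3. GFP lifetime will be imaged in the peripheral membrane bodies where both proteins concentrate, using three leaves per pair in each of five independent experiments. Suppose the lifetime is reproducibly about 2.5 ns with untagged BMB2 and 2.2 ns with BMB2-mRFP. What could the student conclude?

Your drop from 2.5 to 2.2 ns corresponds to an apparent FRET efficiency of 12%. The untagged BMB2 control is well chosen, because it puts GFP-BMB1 in the same bodies, so their local environment should affect both measurements similarly. Lifetime is also largely independent of how much GFP accumulates.

The alternative I would weigh is chance proximity to mRFP. Transfer falls with the sixth power of distance and is negligible beyond about 10 nm. Freely dispersed mRFP would need to approach roughly millimolar concentration to give this drop, far above usual expression levels, so its mere presence in the cell is not a credible explanation. Crowding on a membrane is more plausible, but it would require roughly thousands of acceptors per square micrometre, with BMB1 held within a few nanometres of them. Dense BMB2 assemblies could contribute in this way. However, BMB1 is a soluble protein that BMB2 recruits to these bodies, so association with those assemblies is the likeliest reason for it to be that close. Crowding mainly limits what you can say about which molecules touch.

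The student can reasonably conclude that BMB1 and BMB2 associate closely in the peripheral bodies of living cells, with about 12% apparent FRET efficiency. That is consistent with a shared complex, although it does not distinguish direct binding from contact through another component, or give the fraction bound. An unrelated mRFP-tagged protein in the same membranes would strengthen the case for specificity.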